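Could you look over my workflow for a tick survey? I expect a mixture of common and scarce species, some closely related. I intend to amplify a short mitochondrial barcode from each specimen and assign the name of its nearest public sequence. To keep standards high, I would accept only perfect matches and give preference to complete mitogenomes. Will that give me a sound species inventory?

Where a barcode separates species, correctly named sequences group with others of their own species, so a label can be tested by its neighbours. Match quality offers no such test. The mitogenome JN248424.2 is deposited as *Ixodes ricinus*, yet its 16S barcode matches *I. acuminatus* perfectly and groups with that species. If an error in the record is responsible, it is one that both your filters would admit.

Begin by listing every tick you could plausibly collect and searching for your marker under its current and former names. A species without a reference cannot appear among your hits.

Next, take several independently identified records for each species, add your queries and their best hits, and align only the amplified stretch. Infer a maximum-likelihood tree and bootstrap it. Look hardest at any perfect hit that lies far from its namesakes.

Enter a species in the inventory when query and hit both nest within it and its alternatives are covered. Store all other specimens under provisional names, and send them for morphological examination and a second marker.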